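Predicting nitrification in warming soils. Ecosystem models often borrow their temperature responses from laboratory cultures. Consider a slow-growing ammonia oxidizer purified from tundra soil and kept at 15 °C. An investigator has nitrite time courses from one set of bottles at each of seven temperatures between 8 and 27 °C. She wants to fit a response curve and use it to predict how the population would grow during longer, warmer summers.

The customary procedure is to fit the curve directly to these rates, but this can build temporary performance into a long-term forecast. Cells newly moved into warmth may grow rapidly and then weaken over successive transfers. The fitted optimum can be a few degrees too high, and the upper limit further off still.

Establish which rates persist before fitting anything. Subculture the apparent peak, the adjacent temperatures and a 15 °C reference for three passages or more, keeping the dilution and the nitrite concentration at transfer constant. Include any warmer treatment on which the forecast will depend. Estimate each rate by regressing ln(nitrite) on time over the exponential phase. Where rate or final nitrite keeps dropping against the reference, classify the activity as transient. Slowing can continue past passage two, so extend doubtful series.

Fit only settled rates, and take the temperature with the highest of them as the optimum. Extending the curve toward freezing may take a year.

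This behavior is documented too narrowly to justify subtracting a standard correction. The transfers themselves reveal whether a particular isolate's original curve is usable.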